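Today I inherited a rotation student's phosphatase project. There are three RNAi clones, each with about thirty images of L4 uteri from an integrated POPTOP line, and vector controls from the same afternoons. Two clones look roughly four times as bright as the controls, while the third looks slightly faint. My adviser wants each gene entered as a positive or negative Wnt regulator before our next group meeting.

I cannot fill in that column from these pictures. At this stage the uterine array can rise with nuclear POP-1, and removing LIT-1 boosts it two- to threefold. Sorting by brightness would turn a known activator into an inhibitor. The faint clone is ambiguous too, since depleting LIT-1's partner WRM-1 slightly dims the signal.

Not every lab sees the same behavior, so calibration comes first. I will run sys-1 RNAi, expecting about a tenth of normal signal, and warm a temperature-sensitive lit-1 strain and its controls for the day before imaging, expecting a rise. My measure will be (sample − background)/(matched control − background). Anything beyond the control scatter gets recorded only as "up" or "down."

For the two bright clones, I will put each fragment into a single vector with a sys-1 fragment. That should erase the increase, though it establishes only dependence.

The decisive work is localization and fate. I need uterine images of GFP::POP-1 and LIT-1::GFP, because blotting whole animals could average away a local change. POP-1 piling up in nuclei while LIT-1 falls would suggest an export defect.

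With no validated gonadal target available, I will score the seam. Feeding should start in the mothers, with diluted bacteria if a gene is essential, because starting at hatching can miss the effect. Counts below 16 per side suggest unsignaled anterior fates, whereas around 35–45 would fit loss of POP-1 repression. I will also calculate posterior over anterior nuclear GFP::POP-1 in sister cells, looking for a drift from about 0.75 toward 1. Counts alone will not do, since both too little and too much LIT-1 reduce them.

A bright clone with excess nuclear POP-1 and a depleted seam will be entered as "probably restrains POP-1, may promote signaling," with a note that the fate evidence comes from another tissue. Anything uncorroborated stays unclassified.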